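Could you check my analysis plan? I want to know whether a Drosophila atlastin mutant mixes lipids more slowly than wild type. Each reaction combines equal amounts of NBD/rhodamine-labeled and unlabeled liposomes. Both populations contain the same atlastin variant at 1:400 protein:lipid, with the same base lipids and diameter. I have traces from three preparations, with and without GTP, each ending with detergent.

Go ahead and compare initial rates, after subtracting each trace without GTP and normalizing to the detergent signal. Use the independent preparations to estimate uncertainty.

Probe placement becomes a concern when the partners differ, as synaptobrevin and syntaxin-1–SNAP-25 liposomes do. The signal can then depend on which partner is labeled, so both arrangements must be run. Your two populations have the same protein, density, base lipids and size. Exchanging their labels would recreate the reaction you already have, so no extra batches are needed. Report the result as relative lipid mixing rates.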